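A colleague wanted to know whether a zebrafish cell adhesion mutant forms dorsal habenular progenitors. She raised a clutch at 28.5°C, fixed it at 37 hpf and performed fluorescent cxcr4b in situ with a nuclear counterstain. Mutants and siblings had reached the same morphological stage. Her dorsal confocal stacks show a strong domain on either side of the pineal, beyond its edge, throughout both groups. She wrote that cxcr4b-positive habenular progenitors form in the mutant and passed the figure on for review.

Her reading is sound. Paired cxcr4b domains are misleading in embryos of around 28 hpf, when pineal projection neurons supply most of the signal and the habenulae contribute at most a few cells on the left. A mutant with no habenular progenitors can look normal at that age. These embryos were fixed at 37 hpf with no developmental lag, so habenular expression is well established, and the domains she scored lie outside the pineal. She can finish the analysis in the ordinary way with the stacks she has.

1. Code the image files so that the final scoring is blind to genotype.
2. Apply the same quality criteria to every embryo. Set aside damaged heads and stacks that miss part of the epithalamus, and record the exclusions.
3. Work through each stack with the nuclear channel visible, and mark expression as present, reduced or absent in the left and right habenulae. Keep the sides separate, because they normally develop asymmetrically.
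4. Decode the files and tabulate the scores by genotype, counting each embryo once per side. The positive siblings show that the probe worked and the stage was suitable.
5. Show a representative mutant and sibling at matching depths and display settings. Label the pineal and both habenulae, and give the stage, rearing temperature and embryo numbers in the legend.
6. State that cxcr4b-positive dorsal habenular progenitors are present on both sides in mutants at 37 hpf.

That statement requires no new collection. It concerns the presence of progenitors, so a claim that their number is unchanged would need cell counts, and a claim that they go on to make neurons would need a later marker such as brn3a. The ventral habenula arises from a separate pool and is outside the scope of her figure. Her sentence claims none of these things and can stand as written.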